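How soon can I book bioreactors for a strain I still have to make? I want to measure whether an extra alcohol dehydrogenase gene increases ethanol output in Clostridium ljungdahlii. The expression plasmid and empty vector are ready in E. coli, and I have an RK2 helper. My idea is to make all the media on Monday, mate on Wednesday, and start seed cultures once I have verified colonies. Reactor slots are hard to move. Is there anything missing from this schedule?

**Best answer:** Add about two weeks at the front, because your mating plates should be poured that far ahead. The reactor date depends on getting both strains, and transconjugants typically amount to only a few per million recipients. In helper-assisted matings into C. ljungdahlii, agar poured on Monday and used on Wednesday gives fewer of them than old, well-dried agar. A large spreading volume also lowers the yield, and concentrating the cells does not cancel the cost of fresh plates.

For each plasmid, a workable scale is 40 mL of recipient at OD600 0.2–0.3, plus 40 mL of donor and 10 mL of helper at OD600 0.2–0.5. Wash the E. coli, suspend them in 100–200 µL of anaerobic medium, and mix with the pelleted recipient. Put about 100 µL on each aged, dry, anaerobic plate. Allow it to dry fully over 12–20 hours at 37 °C without oxygen, then harvest and select.

Pour rich, antibiotic-free agar today, and confirm the reactor slot when both strains are verified.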